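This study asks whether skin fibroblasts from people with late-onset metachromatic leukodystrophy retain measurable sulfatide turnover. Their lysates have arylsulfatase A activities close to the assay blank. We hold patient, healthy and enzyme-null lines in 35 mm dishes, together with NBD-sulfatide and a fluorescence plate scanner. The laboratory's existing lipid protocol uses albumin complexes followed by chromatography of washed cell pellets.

A quick pellet result could wrongly label these patients' cells inactive, because albumin delivers little sulfatide and the products largely escape into the medium. Our primary outcome will therefore be labeled product in chase medium per milligram of cell protein.

We will deliver the anionic probe with cationic FuGENE HD. Each subconfluent dish will receive 5 nmol, dissolved in 1.5 µL methanol and premixed with 1.5 µL reagent, in medium without phenol red. A 6-hour pulse at 37 °C will precede washing and an 18-hour chase.

Medium will undergo extraction on conditioned C18, with a 4 mM HCl wash and chloroform/methanol (1:1) elution. Dried, redissolved eluates will be chromatographed beside standards in chloroform/methanol/acetic acid (190:9:1) and scanned at 473 nm excitation and 537 nm emission. A positive call requires product above null controls, including galactosylceramide, since fatty acid can arise independently.

The roughly three- to fourfold loading advantage expected in astrocytoma cells is unverified in fibroblasts. A preliminary comparison with albumin will assess uptake, viability and vesicular localization.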